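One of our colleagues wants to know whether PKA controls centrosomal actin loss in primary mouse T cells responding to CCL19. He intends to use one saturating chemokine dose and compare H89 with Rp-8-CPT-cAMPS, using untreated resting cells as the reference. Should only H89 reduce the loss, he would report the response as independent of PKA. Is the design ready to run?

The design needs a weaker stimulus and a resting control for each drug. In human CEM cells, Rp-8-CPT-cAMPS raises resting centrosomal actin and misses the loss triggered by 100 ng/ml CXCL12, yet partly counters it at 25 ng/ml. Whether mouse cells given CCL19 behave that way is unproven, but a negative at saturation is too weak a basis for excluding PKA.

As a starting point, he should use the antagonist at 200 µM for 30 minutes and compare it with vehicle at zero, one quarter and all of his planned CCL19 dose. He must check that vehicle cells still lose actin clearly at the quarter dose, beginning with a five-minute readout.

Each loss should be measured from resting cells given the same pretreatment. His single untreated reference would confuse a raised starting level with protection. A smaller drop counts as inhibition even when some loss remains.

Ht31, compared with Ht31-P, offers a further test that avoids competition with cAMP. He should run the expanded design and claim PKA independence only if the loss persists with PKA shown to be suppressed.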